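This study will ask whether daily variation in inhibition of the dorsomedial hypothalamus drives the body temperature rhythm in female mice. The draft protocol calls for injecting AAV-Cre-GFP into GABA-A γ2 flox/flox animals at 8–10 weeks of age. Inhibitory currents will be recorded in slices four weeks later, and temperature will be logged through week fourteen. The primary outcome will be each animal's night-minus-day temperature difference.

Interpretation will depend first on neuron survival. In the mouse paraventricular hypothalamus, adult γ2 deletion reduces inhibition as intended, but produces apoptosis by eight weeks and tissue loss by twelve. Whether this extends to the dorsomedial nucleus or to females is unsettled. We will therefore start from the design that works in the paraventricular nucleus and check it here.

1. We will add a primary group carrying both the floxed alleles and a Cre-activated, constitutive Rosa26 γ2 copy, injected at the same adult age. Deletion removes inhibition along with its rhythm and may remove neurons, whereas replacement is intended to hold the subunit steady. Each genotype will have littermates injected with AAV-GFP.

2. We will collect tissue from every group at week four, alongside the recordings, and at week fourteen. The early sample will not be presumed healthy, because the onset of death is undetermined even in the paraventricular nucleus.

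3. A blinded observer will score cleaved caspase-3 and count NeuN-positive neurons at matched anatomical levels, with the mouse as the unit of analysis. Counts are essential because electrodes sample only living cells and a late caspase stain can miss neurons already cleared.

4. In additional replacement animals, we will measure γ2 protein at zeitgeber times 0, 6, 12 and 18 against native levels, and compare daytime with nighttime inhibitory currents.

5. We will subtract mean daytime from mean nighttime temperature for each mouse and compare each group with its controls.

Any group with fewer neurons or raised caspase-3 will support only a conclusion about whether the region matters. A group with normal counts and no caspase increase will support a conclusion about signaling. We will credit rhythmic inhibition only if replacement passes both survival checks, holds γ2 constant near native levels, and flattens both the current and temperature rhythms.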